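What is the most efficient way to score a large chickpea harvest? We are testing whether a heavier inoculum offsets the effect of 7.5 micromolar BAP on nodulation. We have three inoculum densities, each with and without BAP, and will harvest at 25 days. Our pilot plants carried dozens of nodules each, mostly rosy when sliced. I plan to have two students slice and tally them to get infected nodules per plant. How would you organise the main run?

Best answer: Have the students count every structure, then score a random sample from each plant for infected cells in stained sections, with rosy ones sampled like all the others. At your dose and harvest age, chickpea can make pink pseudonodules that lack rhizobia. A colour tally would include them and could suggest that infection had recovered when it had not. Checking for peripheral vasculature or suppression by nitrate will not help, as both kinds of structure can show these.

Before sowing, add uninoculated BAP plants as your negative reference and uninoculated solvent plants as a contamination check. Inoculated plants given solvent supply the positive reference.

Set the sampled structures in 3% agarose and cut through their centres at 100 micrometres on a vibratome. A razor is acceptable if you first show that it lets you tell the references apart. Use those same references to choose a staining time in 0.05% toluidine blue at pH 4.4.

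Give both students one rule. A structure is infected if its central tissue has large cells with dark purple contents, and uninfected if several sections reveal only smaller cells with unstained interiors. Purple walls do not qualify, and decayed pieces are unscorable.

For each plant, estimated infected nodules equal total structures multiplied by the infected fraction of its sample. Do not reuse fractions across inoculum densities or hormone treatments.

As a cross-check, gather about ten pseudonodules from different plants, plus true nodules as positive controls. Give them five minutes in 1% sodium hypochlorite, rinse, crush, and incubate on rhizobial medium at 28°C. Since other bacteria can appear, test any isolates for nodulation on sterile-grown chickpea without BAP.

The evidence behind this warning is slim, and how often colour misleads on inoculated BAP plants is unknown. Note each sampled structure's colour to see for yourself. Your final numbers will describe infection, leaving nitrogen fixation untested.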